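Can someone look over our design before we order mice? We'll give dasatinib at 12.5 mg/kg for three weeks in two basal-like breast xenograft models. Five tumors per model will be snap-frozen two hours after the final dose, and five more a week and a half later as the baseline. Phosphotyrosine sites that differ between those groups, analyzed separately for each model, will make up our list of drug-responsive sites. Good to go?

Best answer. People will warn you that baselines vary greatly between models, but analyzing each separately covers that.

I would change the reference group, which consists of treated animals presumed to have recovered. How fast a compound leaves the circulation says little about how fast tissue reverts after weeks of exposure. When the reference still carries the effect, subtracting it cancels part of what you wanted to find. Your late tumors may resemble the early ones at the very sites that dasatinib suppresses, so fold changes would shrink and real targets could drop off the list.

On this regimen, Src family kinases and their substrates can still be less phosphorylated one to three weeks after dosing stops, as can DDR1 and ephrin receptors. Whether that reflects drug held in the tumor, adaptation or a different mix of cells is unresolved, and the rate of recovery is unknown.

Add four or five vehicle tumors per model at each collection, and make them the baseline. Record tumor size and time since dosing. Correct loading using the immunoprecipitation supernatant, so that a widespread decrease survives normalization, and calculate log2(treated intensity / mean vehicle intensity) for each site within each model. Build your list from the two-hour tumors against vehicle. Treat the late tumors as a second treated group, and use their comparison with vehicle to estimate how much suppression remains.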